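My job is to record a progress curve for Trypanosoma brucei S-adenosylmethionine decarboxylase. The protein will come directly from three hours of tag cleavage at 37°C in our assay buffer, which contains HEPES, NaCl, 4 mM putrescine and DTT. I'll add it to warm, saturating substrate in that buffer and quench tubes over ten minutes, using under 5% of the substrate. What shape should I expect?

I'll be reading the first minutes after mixing, which is risky whenever a system is still adjusting to new conditions, because early rates then fall below the eventual one. This enzyme appears to adjust slowly to putrescine, even at millimolar levels. Taken from a putrescine-free stock, it could give an upward-bending curve and too low a rate. That is the reason for the recommended two-hour preincubation at 37°C.

But such a lag requires activation to be unfinished when the reaction starts. My protein will already have spent three hours at 37°C in 4 mM putrescine during cleavage, longer than reportedly suffices, and neither the temperature nor the putrescine concentration changes on transfer. I expect an essentially straight line from the first point. I'll add enzyme last as planned and take the blank-corrected slope as the stimulated rate.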